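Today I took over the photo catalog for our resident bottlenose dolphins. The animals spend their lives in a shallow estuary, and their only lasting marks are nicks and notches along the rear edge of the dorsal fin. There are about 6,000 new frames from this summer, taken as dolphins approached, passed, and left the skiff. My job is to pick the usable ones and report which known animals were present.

Before cutting anything, I should ask whether the usual side-on rule would cost me evidence. It can when animals are recognized by healed cookiecutter bites, because those are hollows that may stand out better from an oblique direction. Here the lasting marks are all on the edge of the fin. I am comparing outlines, and turning an outline away from the camera compresses it and hides small nicks. There is no sunken scar for an angled view to reveal, so ordinary broadside screening is right.

1. I will sort the frames by surfacing and then by dolphin, looking for close views with the entire fin above water.

2. I will give each candidate four scores. Focus gets 1 if excellent, 4 if moderate, and 9 if poor. Contrast gets 1 if ideal, 3 if reasonable, and 9 if poor. Angle gets 1 if perpendicular, 2 if slightly off, and 9 if oblique. Visibility gets 1 for a complete fin and 8 for an obstructed one.

3. I will add them into one grade, where 4–6 is excellent, 7–9 good, 10–11 fair, and 12 or more poor. I will work from the excellent and good frames. That excludes all oblique or obstructed fins, as I intend.

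4. I will take the best frame of each dolphin from each encounter, applying the same standard to plain and heavily notched fins. How distinctive the fin is goes in its own column.

5. I will compare the number, shape, and spacing of the notches with the catalog. A match will need at least one conspicuous feature and a second examiner's agreement. A clear, marked fin with no match becomes a candidate new animal, while a smooth one is logged as unmarked.

6. I will enter the date, side, grade, marks, and identity in the sightings table and draw the summer's roster from the confirmed matches.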